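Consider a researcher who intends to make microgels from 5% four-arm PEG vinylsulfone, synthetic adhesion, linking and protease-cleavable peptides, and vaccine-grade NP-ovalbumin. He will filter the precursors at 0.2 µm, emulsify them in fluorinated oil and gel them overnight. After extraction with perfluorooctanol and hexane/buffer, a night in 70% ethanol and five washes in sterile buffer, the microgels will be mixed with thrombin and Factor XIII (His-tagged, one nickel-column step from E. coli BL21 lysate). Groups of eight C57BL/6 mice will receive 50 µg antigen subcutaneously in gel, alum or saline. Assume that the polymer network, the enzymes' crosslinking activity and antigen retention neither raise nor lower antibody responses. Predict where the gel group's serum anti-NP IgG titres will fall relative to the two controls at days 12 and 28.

The gel group's titres will probably be clearly above the saline group's on both days, and may approach or even match those with alum. The likely cause is bacterial endotoxin carried in with the Factor XIII.

If the gel contained only its intended ingredients, the stated assumption would put it level with saline. Clean, soluble NP-ovalbumin is a weak immunogen, whereas alum should give substantial IgG by day 12 and more by day 28.

However, the Factor XIII comes from E. coli lysate, which is rich in lipopolysaccharide, and a single nickel column does not adequately remove it. Such preparations commonly retain thousands of endotoxin units per milligram or more. As a rough estimate, even 10 µg of enzyme could deliver nanograms to hundreds of nanograms of lipopolysaccharide. Injected at the same site as the antigen, amounts in this range can activate dendritic cells through TLR4 and promote T-cell help and class switching. C57BL/6 mice respond normally to this signal.

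None of the cleaning steps helps, because the filtration, ethanol and washes all come before the enzyme is added. Neither control receives the enzyme, so the extra adjuvant is confined to the gel group. Assuming that crosslinking activity has no effect does not exclude an effect of contaminants in the enzyme preparation.

The position relative to alum cannot be predicted closely without knowing the endotoxin dose. More IgG2c than in the IgG1-dominated alum response would be consistent with this explanation.

He should measure endotoxin in the enzyme and the final mixture, then remove it or use a low-endotoxin Factor XIII. He should also include a group given soluble antigen with the same enzyme preparations but no gel. With clean enzymes, the gel group's titres should fall back to about the saline level.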